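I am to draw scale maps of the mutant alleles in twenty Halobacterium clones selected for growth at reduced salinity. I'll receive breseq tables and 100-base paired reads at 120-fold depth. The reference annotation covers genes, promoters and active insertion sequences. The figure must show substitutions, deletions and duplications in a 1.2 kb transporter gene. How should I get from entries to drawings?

Random sequencing errors hardly worry me in clones at this depth.

But I would be drawing whole structures from fragments shorter than some things that could be in them. When added DNA already exists elsewhere in a genome, its reads can be assigned there, which probably explains how it vanishes from a report. For an insertion sequence, all I might see is the target it duplicated. I'd then draw a tiny tick on a gene that has actually been split apart.

So I'll treat "(9 bp)1→2", and any similar call of about 8–11 bp, as a probable element insertion even when breseq names none. I'll look for clipped reads entering opposite element ends, amplify the locus beside the ancestor with extension for several kilobases, and Sanger-sequence both ends for identity and orientation. Each confirmed allele gets its ancestral length plus the element plus one target, so a 1.4 kb element makes my gene about 2.6 kb. I'll draw it between the two repeats and label the gene interrupted.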